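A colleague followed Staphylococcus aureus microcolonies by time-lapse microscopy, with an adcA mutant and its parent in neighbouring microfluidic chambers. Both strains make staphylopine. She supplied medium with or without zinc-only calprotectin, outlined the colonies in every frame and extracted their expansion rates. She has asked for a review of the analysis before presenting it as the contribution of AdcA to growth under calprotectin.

Repeat the run with wild-type calprotectin, keeping background metals fixed. The variant creates a different environment by leaving manganese and iron available. These seem to impede staphylopine's delivery of zinc, so the mutant may lag even where native protein would reveal no defect. Imaging cannot correct for that.

Divide each strain's treated rate by its untreated rate to obtain R, then report 1 − R(mutant)/R(parent) for each protein and dose. The mechanism remains an inference, and only comparing the proteins in these chambers will show how much the choice matters there.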